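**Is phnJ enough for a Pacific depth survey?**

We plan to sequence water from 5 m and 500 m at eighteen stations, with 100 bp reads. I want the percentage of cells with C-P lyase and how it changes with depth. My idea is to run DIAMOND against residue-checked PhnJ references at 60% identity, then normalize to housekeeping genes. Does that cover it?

**Best answer**

Add phnI and phnM. Carriers need all three, so the estimates ought to match. Yet even with your precautions, phnJ comes out roughly tenfold above phnI over much of the surface ocean. In globally pooled samples, phnJ and phnM also climb modestly into the mesopelagic while phnI drops. Your choice of gene could decide both answers.

1. Search curated references at 50% identity for phnI, 60% for phnJ and 55% for phnM.
2. For each gene, take hits ÷ gene length ÷ mean copies per carrier genome.
3. Divide by the mean of hits ÷ gene length for recA, atpD, tufA, gyrB and hsp70, then multiply by 100.
4. Compare the percentages, best-hit lineages and depth trends in the same samples. Watch for phnJ matching Actinomycetia while phnI matches Alphaproteobacteria.

Don't just adopt the smallest number. Fragments of other proteins might boost phnJ, but incomplete references might instead hide phnI.

Publish a pathway percentage or depth trend where the three support it together. Where they clash, show each gene and call that result unresolved.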